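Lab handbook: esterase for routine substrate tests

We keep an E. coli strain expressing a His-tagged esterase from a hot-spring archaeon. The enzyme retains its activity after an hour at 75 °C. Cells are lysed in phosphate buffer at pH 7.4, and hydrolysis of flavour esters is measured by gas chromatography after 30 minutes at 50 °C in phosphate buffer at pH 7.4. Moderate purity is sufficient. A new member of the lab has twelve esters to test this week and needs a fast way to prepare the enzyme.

Heat-enriched enzyme can precipitate when it is moved from neutral buffer into an acidic assay, although the evidence is limited to one reductase. That situation calls for unheated affinity purification and acidification only at reaction assembly. Our esterase is prepared and assayed at pH 7.4, so it never meets that shift. Use ordinary heat enrichment.

1. Work out your needs from mg = µM × mL × kDa / 1000, so that one batch covers all twelve esters.
2. Clarify the lysate and heat it at 60 °C for 30 minutes. Many host proteins denature at this temperature, while the esterase tolerates it.
3. Cool, centrifuge and keep the supernatant, because the aggregated host proteins collect in the pellet.
4. Hold a small portion at assay concentration, pH 7.4 and 50 °C for 30 minutes, then spin it and run both fractions on a gel. Confirm hydrolysis of a known ester. This routine pilot shows that the batch is soluble and active.
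5. Test the panel alongside identically treated empty-vector extract, which reveals any background hydrolysis.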